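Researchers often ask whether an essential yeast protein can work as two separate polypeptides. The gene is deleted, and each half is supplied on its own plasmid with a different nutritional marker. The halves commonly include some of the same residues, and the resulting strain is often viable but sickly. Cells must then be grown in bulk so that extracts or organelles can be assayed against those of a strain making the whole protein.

The usual shortcut is to expand cells in rich medium and trust viability to maintain both plasmids. However, a gene reassembled through the overlap also keeps cells alive. Its product can appear overnight and make defects seem milder.

1. Select for both markers on all plates and in all cultures, right up to harvest. This probably removes recombinants that discard a plasmid, and can keep whole protein undetectable.
2. Begin at 30°C in 0.67% yeast nitrogen base, 2% glucose and supplements missing both selected nutrients, since harsher conditions may stop growth.
3. Reserve Ts × log2(target OD/starting OD) per culture, using the selective doubling time Ts, to harvest in log phase. Scale by volume.
4. Give the full-length control the same markers and medium to make it comparable.
5. Immunoblot every preparation for both halves beside the control, and discard those with whole protein. Selection may leak, and reversion rates are poorly known.

Expect less risk without shared sequence or a growth penalty. Rich plates are acceptable for endpoint spot tests if nothing is propagated from them.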